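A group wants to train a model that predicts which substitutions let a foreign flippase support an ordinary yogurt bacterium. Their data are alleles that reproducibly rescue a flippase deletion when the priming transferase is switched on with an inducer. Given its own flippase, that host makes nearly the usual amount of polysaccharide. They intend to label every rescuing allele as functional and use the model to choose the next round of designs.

The model will learn whichever threshold produced its labels. Let a be an allele's activity, t the activity needed in the selection host, and u that needed under native control. The present labels mean a ≥ t, whereas the designs require a ≥ u. Every allele between t and u is a false positive.

Similar polymer yields do not make that group small. They were measured with an efficient flippase and locate neither threshold. If new activities crowd just above t, which is plausible though unproven, most positive labels could be wrong.

Relabel before fitting. In a strain with a natively controlled transferase, keep an inducible native flippase on while placing each allele at the native flippase locus with its resident expression signals. Plate dilutions with and without inducer, comparing count ratios and colony sizes with native and unmutated foreign controls. Assign a positive label only if growth and polymer survive deletion of the backup.

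Train on these labels and store the original ones separately. A blanket discount cannot reveal which alleles were mislabeled.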